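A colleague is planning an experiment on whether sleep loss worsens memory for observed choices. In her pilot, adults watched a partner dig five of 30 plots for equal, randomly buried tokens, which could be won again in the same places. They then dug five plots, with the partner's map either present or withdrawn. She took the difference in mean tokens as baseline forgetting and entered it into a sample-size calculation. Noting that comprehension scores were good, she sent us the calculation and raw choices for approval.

The detail that matters is that withdrawing the map can alter strategy as well as memory load. Some adults, usually a minority, respond by digging exactly where the partner dug, even where nothing was found. Good comprehension and practice do not prevent it. Her baseline may therefore include losses from people who remembered every plot, and the sleep experiment could be sized for the wrong effect.

Before approval, she should do the following.

1. Establish that both arms received comparable demonstrations spanning zero to five finds.

2. Plot, person by person, the rates of finds left out (M) and failed digs repeated (F), watching for a detached group.

3. Above all, assign strategies. Record full reproductions except after five finds, and complete avoidance except after none. Treat either as habitual when it occupies at least half the qualifying trials. Compare prevalence by arm, inspect the distribution and repeat with other cutoffs.

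4. Set matches against the chance rate for remembering only finds, 1/C(N−h, k−h), for N plots, k digs and h finds, with C denoting combinations. Two finds gives 1/3,276 here.

5. Chart errors by demonstration quality. Omissions after five finds suggest forgetting, whereas copying produces errors that peak after poor demonstrations and disappear at five.

6. Calculate expected tokens lost as (1−p)M + pF, where p is the chance of a token in an undemonstrated plot. Present the difference between arms with habitual copiers retained and removed.

If removal eliminates most of the difference, her baseline cannot stand as forgetting. Nor is the remainder a clean memory estimate, since withdrawing the map affects who copies. She should run the sample-size calculation across a range of effects and plan to report copying as its own outcome, using her pilot for a rough prevalence. She should also add separate recall probes for places and outcomes, plus a question about intent, because choices alone cannot explain why anyone copied.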